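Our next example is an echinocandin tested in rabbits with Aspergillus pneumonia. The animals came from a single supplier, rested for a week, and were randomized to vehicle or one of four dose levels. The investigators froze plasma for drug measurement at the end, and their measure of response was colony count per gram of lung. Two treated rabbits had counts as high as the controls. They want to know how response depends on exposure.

Should those two rabbits stay in? If the response were serum galactomannan, you would pause. Some rabbits run persistently high before infection and mimic treatment failures, which is why that assay is read before allocation and inoculation, while replacement is possible. But these investigators counted colonies, and background antigen in serum does not grow on a plate. Those counts reflect living fungus. So keep both animals, estimate each rabbit's exposure, and fit the usual sigmoid curve to the log counts. No galactomannan screening is needed for this endpoint.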